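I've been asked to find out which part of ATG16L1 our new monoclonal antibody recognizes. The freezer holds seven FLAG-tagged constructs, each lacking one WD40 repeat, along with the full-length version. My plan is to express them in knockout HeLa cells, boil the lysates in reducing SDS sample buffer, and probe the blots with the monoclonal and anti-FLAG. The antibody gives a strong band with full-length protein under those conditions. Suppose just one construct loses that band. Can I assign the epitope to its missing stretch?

A panel like this makes me pause, because it misleads when the readout is autophagy. In reconstituted HeLa knockouts, removing a single repeat essentially abolishes canonical LC3 lipidation, yet removing the whole domain allows it, with slower induction and reduced basal protein turnover. Results vary among labs, so someone mapping function has to check their own mutants against full-length and whole-domain controls, using a time course and a turnover assay.

Does any of that touch my job? The likely explanations for the repeat effect are misfolding or an incomplete propeller getting in the way of FIP200. Both concern how the protein behaves inside a cell. My samples will be boiled in SDS, so every construct reaches the membrane denatured, and the antibody reads a stretch of polypeptide. Whether that polypeptide once supported autophagy is irrelevant. The FLAG signal already tells me whether each protein is there.

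I'll run the eight constructs as planned. If one has a clear FLAG band and no monoclonal band, I'll map the epitope to that deleted segment or its boundary.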